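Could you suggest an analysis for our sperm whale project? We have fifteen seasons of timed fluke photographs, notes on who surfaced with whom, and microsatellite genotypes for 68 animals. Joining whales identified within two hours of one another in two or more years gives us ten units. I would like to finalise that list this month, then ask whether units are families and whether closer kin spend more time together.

Your list grew from links that, once earned, lasted forever. Over fifteen seasons, that can fuse gradually merging units or matrilines that often separate. Such sets may share many links, so searching for one bridging pair will miss them. Check each unit year by year first, ignoring genotypes.

1. For each well-sampled season, calculate the half-weight index, 2x/(a+b), where x counts days two whales shared a cluster, and a and b count each whale's days identified.
2. Divide each network by eigenvector-based modularity. Values above roughly 0.3 suggest subdivision.
3. Tabulate the subsets' days together and apart annually. If separation gives way to sustained, near-constant company, keep the original units and date their merger, since pooling can dilute within-unit relatedness. If company fluctuates, keep one unit with labelled modules.
4. Use matrix permutations to test relatedness against membership, and against association within units whose adult females are all genotyped. Omit mothers' pairings with their dependent calves from the association test.

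No validated cutoff distinguishes merger from fluctuation, so run the tests pooled and split. Sparse seasons cannot demonstrate cohesion.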